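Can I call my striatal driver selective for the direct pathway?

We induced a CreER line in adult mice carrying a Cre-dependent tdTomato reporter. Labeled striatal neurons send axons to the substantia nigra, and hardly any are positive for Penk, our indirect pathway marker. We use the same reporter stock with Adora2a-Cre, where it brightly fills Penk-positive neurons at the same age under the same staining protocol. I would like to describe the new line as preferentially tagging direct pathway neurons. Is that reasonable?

Yes. Missing label becomes ambiguous when nobody has shown that the reporter can display the missing cell type. Those cells might then recombine invisibly in animal after animal, and you would need to test the reporter and repeat the induction with another one.

Your Adora2a-Cre material settles that question, because this very reporter is bright in indirect pathway neurons under your conditions. Their scarcity with the new line can reasonably be attributed to the driver. Report your marker counts, give the tamoxifen dose and age, and use the description you proposed.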